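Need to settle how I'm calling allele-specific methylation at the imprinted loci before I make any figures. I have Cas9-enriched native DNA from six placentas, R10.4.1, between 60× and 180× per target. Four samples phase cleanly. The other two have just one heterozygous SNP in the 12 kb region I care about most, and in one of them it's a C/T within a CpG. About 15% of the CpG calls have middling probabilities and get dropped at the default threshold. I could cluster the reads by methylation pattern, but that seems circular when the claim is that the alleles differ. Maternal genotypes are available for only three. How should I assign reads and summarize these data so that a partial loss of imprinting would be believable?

Assign reads by genotype alone, since methylation clustering is circular here. Haplotag the four with WhatsHap, and split the other two using high-quality bases at their SNP. The C/T is usable in native DNA, but confirm it on both strands and exclude that CpG from scoring. If it is unreliable, extend the target to more SNPs or report that sample unphased.

Keep the default threshold, checking that dropout is similar between alleles and conclusions survive other cutoffs. Plot per-read methylation across each predefined DMR by allele and placenta, bootstrapping reads for intervals. Label parental origin only where maternal genotypes are informative.

Partial loss is believable when it exceeds both assignment error and maternal contamination, so estimate contamination from SNPs across your targets and show that other imprinted loci remain cleanly split.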